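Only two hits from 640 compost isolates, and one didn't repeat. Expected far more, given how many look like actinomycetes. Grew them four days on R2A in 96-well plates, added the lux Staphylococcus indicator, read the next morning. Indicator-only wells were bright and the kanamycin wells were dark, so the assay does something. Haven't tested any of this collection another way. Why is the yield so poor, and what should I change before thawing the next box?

My first suspect is that four days on R2A is too little for many actinomycetes to produce much antibiotic. The overlay comes next, if you added the indicator in agar: poorly diffusing compounds can leave a glowing rim of survivors that hides a hit. Kanamycin shows that the indicator responds, but not that a producing colony would pass.

Before thawing more, run a pilot with about 24 likely actinomycetes, your repeatable hit, a known producer and a nonproducer:

1. Revisit the existing data. Rank wells as a percentage of the plate median and retest the dimmest few percent, which may include missed producers.
2. Compare 4, 7 and 12 days on R2A, ISP2 and soya flour mannitol or oatmeal agar at 28°C. Keep plates humid but aerated, and record growth and sporulation.
3. Add the indicator in broth, at your current inoculum and a tenfold dilution, reading at 4 to 6, 24 and 48 hours. Heavy inocula and regrowth can hide inhibition. Call hits only when a later read falls to background, since competition alone can dim wells.
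4. Grow the same isolates on ordinary plates and transfer plugs onto a Staphylococcus lawn as an independent test.

Zones from isolates whose wells stay bright point to the well format or production too weak to pass the cutoff. Activity appearing only later or on other media points to culture conditions, so adopt the best two and rescreen the 640. If only the controls work anywhere, try a sensitive Bacillus subtilis indicator and check whether the collection contains many duplicates.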